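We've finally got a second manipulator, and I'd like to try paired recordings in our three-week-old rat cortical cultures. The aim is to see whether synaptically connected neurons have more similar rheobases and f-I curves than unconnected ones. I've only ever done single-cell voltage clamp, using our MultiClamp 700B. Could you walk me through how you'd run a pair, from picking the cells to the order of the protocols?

I'd let the cells recover from sealing, then measure excitability first and connectivity second, because firing properties drift with dialysis. Your 700B handles both cells, provided you have two headstages. Use potassium gluconate internal with about 10 mM chloride, without cesium or QX-314, and a bath with 2 mM calcium and no blockers.

1. Pick two pyramidal-looking neurons within about 100 µm, and note their separation.
2. Bring both pipettes just above their cells before sealing either, using the lowest pressure that keeps the tips clean. Seal both, then break in close together so dialysis times match.
3. Wait a fixed time after the last seal or failed attempt, ideally ten minutes and at least five. Approaching and sealing can mechanically trigger a calcium wave that briefly makes coupled neighbors more excitable, which could bias your comparison. Stable input resistance doesn't show recovery, so check the delay in practice pairs by repeating the f-I curve at 2, 5 and 10 minutes.
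4. Switch to I=0 and read resting potentials. In current clamp, set capacitance neutralization and bridge balance, then hold both near −65 mV.
5. Test each cell separately. Measure input resistance with −20 pA steps, then run 500 ms steps every 5 seconds from 0 to about 400 pA in 20 pA increments. Refine rheobase in 5 pA increments.
6. Clamp B at −70 mV and evoke two spikes in A, 50 ms apart, using 2 ms pulses of 1 to 2 nA. Average 20 to 30 sweeps, 10 seconds apart. Monosynaptic responses have a consistent latency of about 1 to 4 ms.
7. Check at −50 mV too, since inhibitory currents are nearly invisible close to chloride reversal, then swap directions.
8. Recheck access, rejecting cells above about 25 MΩ or changing by more than 20%.

Three-week cultures often burst enough to contaminate f-I curves. If yours do, test connectivity first, then measure excitability in 10 µM NBQX, 50 µM D-AP5 and 10 µM gabazine at a fixed time after break-in. That costs a coverslip per pair, so decide during practice and keep one order throughout. Keep the wait either way, since these blockers don't stop the wave.

Compare within-pair differences in rheobase and f-I slope, with the pair as your unit and preparation in the model. Call a pair unconnected only when both directions were tested, and match groups for distance and cell type, since mixed excitatory and inhibitory pairs will differ regardless of connection.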